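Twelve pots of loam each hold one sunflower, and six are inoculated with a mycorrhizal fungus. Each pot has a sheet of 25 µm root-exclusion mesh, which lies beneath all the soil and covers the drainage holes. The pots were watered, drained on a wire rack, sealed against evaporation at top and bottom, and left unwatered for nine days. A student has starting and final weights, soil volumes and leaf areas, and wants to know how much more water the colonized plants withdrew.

A hasty decision to discount the result because mesh was used would throw away a valid difference. Following the water shows why.

Mesh causes trouble when water must cross it from one body of soil to another. Drying loam can lose hydraulic contact with the fabric, stranding water in controls, while hyphae apparently reconnect the two sides. Such designs need fungus-free baselines with and without mesh. Here, all the soil lies above the sheet, together with the roots. No soil water has to cross it to reach a plant, so ordinary subtraction applies.

1. Begin with the mass balance. A pot's weight loss equals transpiration plus evaporation plus drainage, minus irrigation. The last three terms are zero during the sealed period.

2. Neglect changes in plant mass, provided they are small beside the water lost. Withdrawal from the soil is then W = (starting mass − final mass)/ρ, where ρ is 1 g per mL.

3. Divide by soil volume V to obtain the fall in volumetric water content, Δθ = W/V. Check that the two groups began at similar moisture, since a wetter pot has more to give.

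4. Average within treatments and subtract, giving D = mean W of inoculated pots − mean W of controls.

5. Because the pots are independent, the variances of the means add. The standard error is √(s₁²/6 + s₂²/6), where s₁ and s₂ are the groups' standard deviations. Use a Welch t interval to express the uncertainty.

6. Plot W against leaf area, because larger plants generally draw more water and inoculation may have changed their size.

Report D and its interval as the effect of inoculation on water withdrawal in these pots. It includes effects on roots, leaves and soil, so it does not isolate transport through hyphae. It needs no correction for the mesh.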